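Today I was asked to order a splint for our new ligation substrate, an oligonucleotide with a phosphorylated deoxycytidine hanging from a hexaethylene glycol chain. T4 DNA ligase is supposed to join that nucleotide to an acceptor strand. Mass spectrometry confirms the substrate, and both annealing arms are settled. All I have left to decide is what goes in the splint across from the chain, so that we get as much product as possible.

The usual choice is a run of adenines to mimic a helix, but their stiff stack can hold the junction beyond the tether's reach. My tether typically spans 0.79 × 24.5 Å, or about 19 Å. Two stacked bases cover 18.6 Å, whereas six need about 29 Å. Thymidines can apparently loop out, so at six bases I would expect them to give tens of times more product than adenines. I'll order two thymidines. Because this geometry is only a guide, I'll also run one and three on the same gel.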